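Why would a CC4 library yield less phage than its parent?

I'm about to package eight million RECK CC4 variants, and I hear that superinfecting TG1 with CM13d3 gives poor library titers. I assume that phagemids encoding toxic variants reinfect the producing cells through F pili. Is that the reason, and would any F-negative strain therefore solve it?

Library titers do drop several logs below wild-type CC4 under those conditions, but the cause is unsettled. Reinfection is one candidate. Another is that badly folded fusions hinder growth or phage output, and that a different strain or resident helper relieves this. Simply losing F pili might therefore be insufficient.

Use the combination known to restore parent-like titers, which is DH5alpha already containing CM13d3. Electroporate your plasmid pool into it, aiming for 24 million transformants. Grow overnight at 32°C with ampicillin and kanamycin, then titer the supernatant on TG1 to set your panning volume.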